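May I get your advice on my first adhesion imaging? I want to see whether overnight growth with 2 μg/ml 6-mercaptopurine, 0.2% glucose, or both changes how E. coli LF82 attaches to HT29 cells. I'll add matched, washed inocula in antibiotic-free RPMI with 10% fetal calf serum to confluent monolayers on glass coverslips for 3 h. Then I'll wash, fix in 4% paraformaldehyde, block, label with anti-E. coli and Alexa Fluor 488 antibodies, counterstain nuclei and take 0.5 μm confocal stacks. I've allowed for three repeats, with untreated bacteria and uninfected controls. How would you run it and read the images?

I'd run it as you've planned and compare attached bacteria per HT29 cell across the four growth conditions.

I'd start at roughly ten bacteria per cell, plate each inoculum to confirm the match, and give every coverslip the same three or four gentle washes. Leave out detergent so that the antibody mainly labels extracellular bacteria, since LF82 can invade. Set the exposure on the untreated infection, use the uninfected control to judge background, and hold those settings constant.

Could bacteria stuck to the glass fool us? They would need exposed glass, and a confluent monolayer leaves very little. Your stacks also separate the coverslip from the apical surface, which is several micrometres higher and so many slices away. An occasional bacterium in a gap will be easy to recognise, so I wouldn't add anything for that.

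Code the slides, then choose about ten fields per coverslip using the nuclear channel. Image from the glass to above the tallest cells, count rods on the cell surface, and divide by the number of nuclei. Where bacteria form clumps, measure fluorescent volume as well, and record whether attachment is scattered or clustered.

Average the fields to give one value per condition per repeat, so your n is three. Compare mercaptopurine with untreated, then the combination with glucose alone. A consistent drop means that pretreatment reduces attachment over the 3 h, and a smaller drop with glucose suggests that glucose counteracts it.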